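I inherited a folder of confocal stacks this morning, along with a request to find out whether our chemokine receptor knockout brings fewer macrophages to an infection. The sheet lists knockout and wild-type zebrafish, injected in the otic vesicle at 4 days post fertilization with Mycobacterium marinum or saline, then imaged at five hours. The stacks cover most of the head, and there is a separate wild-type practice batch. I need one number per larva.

At four days, macrophages enter the ear less readily than at three and pile up around it. Counting just the cavity could therefore hide a knockout defect. The evidence is only qualitative, so I'll look at where ours sit.

My number should be cells inside plus cells in a surrounding band, logged separately. Using the practice batch, I'll plot density outward from the wall and end the band where infected meets saline. I'll freeze that width, score everything, and subtract each genotype's saline mean from its infected mean.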